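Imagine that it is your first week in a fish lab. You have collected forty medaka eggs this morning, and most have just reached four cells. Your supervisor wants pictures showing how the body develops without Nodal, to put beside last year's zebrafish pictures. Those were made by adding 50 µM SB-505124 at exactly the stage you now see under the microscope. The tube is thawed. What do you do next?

You wait. Zebrafish tolerate this drug during cleavage, but you should expect medaka dosed that early to fall apart. Nobody knows why. Let them become blastulae, about six to eight hours after fertilization at 28 °C, and check by eye. Then, before gastrulation, add just 7.5 µM and leave it in. You should get intact embryos with missing somites, severe nervous system defects and often a single eye. The evidence is narrow, so keep solvent-treated siblings alongside. If only your treated embryos disintegrate, question your timing before your dose.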